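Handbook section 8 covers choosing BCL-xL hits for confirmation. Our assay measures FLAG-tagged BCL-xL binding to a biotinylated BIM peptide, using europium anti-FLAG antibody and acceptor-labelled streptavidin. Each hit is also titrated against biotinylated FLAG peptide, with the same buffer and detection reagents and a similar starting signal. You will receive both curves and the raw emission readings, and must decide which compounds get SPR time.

1. Check what the control is made of. One containing a partner or a close relative can respond to real binders, so its hits must be held for a tag-only test. Ours consists only of FLAG and biotin, so ordinary rejection is appropriate and no additional control is needed.

2. Put both assays on one scale so that potencies can be compared. Use R = 10,000 × emission at 665 nm / emission at 620 nm. Percent inhibition is 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground).

3. Review the raw donor readings, because quenching or compound fluorescence can distort the ratio.

4. Remove compounds that inhibit the peptide control at concentrations comparable to the primary assay. Those wells hold neither BCL-xL nor BIM, so the loss of signal reflects interference with detection.

5. Book SPR for hits that leave the control flat, since their binding site is still unknown. Follow confirmed binders with co-immunoprecipitation, normalised to recovered bait, and a cell assay, because binding alone does not establish inhibition.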